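STED colocalisation is meant to tell a microscopist whether two proteins occupy the same stretches of membrane. I read that scarce proteins appear as sparse dots, whose noise probably drags the correlation toward zero. A change in amount can then pass for relocation.

Similarly, antibody targeting of gut bacteria is scored by sequencing coated and uncoated fractions, and the score can shift with their imbalance in read counts, even after equal subsampling. The mechanism is unsettled. Both numbers partly report measurement quality.

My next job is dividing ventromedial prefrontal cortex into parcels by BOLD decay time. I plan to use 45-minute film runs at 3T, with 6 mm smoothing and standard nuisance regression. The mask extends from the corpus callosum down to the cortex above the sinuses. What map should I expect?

My measurement quality will vary across the mask, and a statistic sensitive to quality will draw boundaries wherever quality changes. For protein abundance or read imbalance, I should substitute temporal signal-to-noise ratio (tSNR). The microscopy would suggest weaker autocorrelation in bad voxels, but here the analogy fails: they can decay more slowly, perhaps through breathing, movement and drift. I may get a convincing "slow parcel" along the bottom edge.

So low tSNR can masquerade as a long neural timescale. Labs disagree on this, so I'll first plot decay time against tSNR, keeping the voxel means from before denoising. Then I'll regress tSNR out, do so separately in another scanner's data, and keep only boundaries that recur in both residual maps.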